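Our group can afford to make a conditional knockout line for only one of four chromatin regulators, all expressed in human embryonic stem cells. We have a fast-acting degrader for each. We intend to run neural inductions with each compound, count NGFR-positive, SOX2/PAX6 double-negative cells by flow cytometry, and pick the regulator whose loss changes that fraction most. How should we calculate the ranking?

Each score is the treated fraction minus the vehicle fraction. That difference depends both on the regulator's importance and on whether its activity was gone when cells chose. Dosing at induction can leave protein or its chromatin effects in place, so an important regulator can score zero.

Therefore, rank absolute differences from cultures treated continuously from day −1, verifying depletion and retained pluripotency markers on day 0. One day may not suit every target. Before discarding candidates, shift the first dose while treating to harvest, then independently shift washout while holding pretreatment constant.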